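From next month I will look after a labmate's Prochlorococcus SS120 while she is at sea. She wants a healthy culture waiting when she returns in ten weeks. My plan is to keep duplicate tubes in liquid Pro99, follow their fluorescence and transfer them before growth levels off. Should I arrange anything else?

If I needed pure clones from a contaminated strain, I would consider drying dilute spots on a filter over helper-seeded agar, since colonies from pour plates often retain other bacteria. But this job is only maintenance, and the strain is SS120, which fails on those filters and grows poorly in agar. Plating would cost weeks and do nothing to keep it healthy. I will stay with duplicate liquid cultures at her usual light and temperature, transferring them during exponential growth.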